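What could a deer carcass have in common with a centrifuge tube? Two kinds of parasitic worm form lumps beneath a red deer's skin. At skinning, one kind follows the hide and the other mostly stays over the muscles. A survey of hides can overlook the second altogether.

Biochemists, meanwhile, tag protein assemblies to locate binding sites, snip them, and spin them through a dense solution. A richly tagged scrap can linger at the top, perhaps shaken loose by detergent, while only the main band is collected. Both sets of researchers leave evidence in their leftovers.

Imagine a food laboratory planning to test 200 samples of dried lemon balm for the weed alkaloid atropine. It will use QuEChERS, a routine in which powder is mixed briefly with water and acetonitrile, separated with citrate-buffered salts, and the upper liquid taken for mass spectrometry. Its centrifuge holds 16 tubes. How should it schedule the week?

This routine has leftovers too, and anything drawn to them never reaches the detector. The watery lower liquid is the laboratory's carcass, or its uncollected top of the tube. With spiked tea, adding water makes atropine's signal markedly weaker, probably because the molecule is charged in mild acid and stays in the water. Lemon balm may well behave alike, and an efficient week could end in false reassurance.

Happily, a chemist can decline to create that layer. The timetable should assume acetonitrile alone, 20 mL for 2.5 g of powder, with half an hour of shaking per batch. Monday should go to comparing dry and wet extractions of clean lemon balm, spiked before and after extraction and judged by uncorrected peak areas. Water belongs in Tuesday's tubes only if Monday's results support it.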